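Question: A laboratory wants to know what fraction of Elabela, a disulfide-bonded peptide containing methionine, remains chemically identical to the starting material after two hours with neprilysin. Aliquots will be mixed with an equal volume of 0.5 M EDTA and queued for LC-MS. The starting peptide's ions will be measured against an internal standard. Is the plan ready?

Model answer: Digestion in the queue might seem a risk, but EDTA stops this metalloprotease. More interesting is that only one species is watched, and a narrow probe can treat other states as empty. In photoelectron spectroscopy, an intermediate can go unseen, possibly because the light pulse cannot ionize it. Similarly, oxidized Elabela escapes the original mass window, and a cleavage assay would wrongly score it as cut.

That error arises only when the unseen form belongs in the quantity sought. This laboratory wants chemically unchanged peptide. Oxidation may be extensive, but an oxidized molecule has changed and is rightly excluded. The plan is ready: divide the unmodified area by the standard's area, and report it as a percentage of the ratio at time zero.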